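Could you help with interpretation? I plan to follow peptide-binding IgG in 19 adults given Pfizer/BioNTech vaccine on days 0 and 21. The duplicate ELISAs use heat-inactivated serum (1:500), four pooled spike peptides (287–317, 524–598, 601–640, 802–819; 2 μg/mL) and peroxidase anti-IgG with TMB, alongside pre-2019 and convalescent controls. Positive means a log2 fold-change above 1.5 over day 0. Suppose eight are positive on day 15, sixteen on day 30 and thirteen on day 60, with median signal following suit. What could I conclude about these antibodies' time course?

Let's first check whether the wells can follow a rise and fall. Assuming 100 μL, we offer 200 ng of peptide, or tens of picomoles. If specific IgG is roughly 1–10 μg/mL in serum, we add only about 1–10 femtomoles at 1:500, so even poor coating leaves antigen in excess. TMB could saturate for strong responders, but that would flatten the peak without creating a decline.

Could sixteen falling to thirteen be threshold flicker? Our cutoff is 2.8-fold, and three borderline people could cross it through assay noise, but the median falls too. We can also compare rates. IgG has a half-life of roughly three weeks, so thirty days allows up to about a 2.7-fold drop as short-lived antibody-secreting cells disappear, and less with continued production. A modest decline fits comfortably.

We can therefore conclude that IgG binding this pool reaches positivity in 42% about two weeks after dose one, rises to 84% nine days after dose two, and partly wanes by day 60, with 68% still positive. Day 30 is our highest sampled point, though the true peak could lie on either side. Each person's paired signals will best show the decline. This time course describes antibodies to these peptides and need not match total anti-spike or neutralising activity.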